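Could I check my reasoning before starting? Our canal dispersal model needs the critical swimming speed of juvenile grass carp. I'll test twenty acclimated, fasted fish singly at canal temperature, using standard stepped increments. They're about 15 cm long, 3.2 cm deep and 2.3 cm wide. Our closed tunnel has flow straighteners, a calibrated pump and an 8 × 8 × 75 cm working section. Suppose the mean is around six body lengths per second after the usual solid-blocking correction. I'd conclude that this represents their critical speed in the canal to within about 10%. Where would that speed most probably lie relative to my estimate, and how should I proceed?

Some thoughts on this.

The estimate is about 90 cm/s, and the issue is whether fatigue at that speed reflects the fish or the apparatus. An elliptical body section of 3.2 by 2.3 cm covers roughly 5.8 square centimetres, or 9% of the tunnel, so blocking is modest and already corrected. Acclimation, fasting, matched temperature and calibrated flow remove the usual biases, and twenty fish should give a reasonably precise mean.

Next comes room to swim. A tail sweep of about a fifth of body length spans 3 cm, which fits within 8 cm, although a fish swimming off centre would come close to a wall. Sheltering in slower water there could inflate the result, but the boundary layers should be thin relative to the body at these speeds.

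Length matters differently. Near their limit, fish switch from steady swimming to bursting forward and coasting back, and a short chamber can end a trial before they are exhausted. This section is five body lengths long, leaving 60 cm of travel, which is generous by ordinary standards. Even so, bursts involve wider tail strokes and sideways excursions, with under 3 cm of clearance on either flank, and a fish that briefly loses ground meets the rear screen, whereas in a canal it could recover and continue. Stopping because of confinement would be recorded exactly like physiological fatigue, and the blocking correction would not repair it.

The canal speed therefore most probably lies above the estimate, plausibly by more than 10%. The direction is moderately likely, but the size cannot be established from these dimensions. The sensible course is to run the trials, treat the result as a probable lower bound, and test a subset with identical increments in a much wider, longer flume before claiming 10% accuracy. Otherwise the model risks counting passable currents as barriers to upstream dispersal.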